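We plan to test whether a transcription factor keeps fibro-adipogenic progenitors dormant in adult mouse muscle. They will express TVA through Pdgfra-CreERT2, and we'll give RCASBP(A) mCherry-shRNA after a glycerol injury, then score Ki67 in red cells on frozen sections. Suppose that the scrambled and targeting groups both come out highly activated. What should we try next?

I'd look at the step that both groups share, which wakes the cells so that a vector can infect them more readily. You can't easily detect the release of a brake once something else has released it. And a vector that does better in active cells won't necessarily fail in dormant ones.

Glycerol injury drives your progenitors into cycle, so similar Ki67 values wouldn't show that the factor is dispensable. A stronger hairpin would leave that problem in place.

In the neighboring satellite cells, repeated tail-vein injection of concentrated RCAS can transduce enough TVA-bearing cells to score a knockdown without injury. Labeled controls are over 95% Pax7+ and under 5% MyoD+ at three weeks, so increased MyoD and fiber labeling expose activation. A relaxed requirement for mitosis may be responsible. Even there, labs disagree, and for your cells it is only a possibility.

Test it by dropping the glycerol and injecting on three successive days, starting three days after tamoxifen. Give EdU during dosing, and include injected mice lacking TVA. Three weeks later, count the labeled fraction of PDGFRα+ cells. Keep Ki67 as your readout, since MyoD and fusion don't apply to this lineage. Proceed to the knockdown if labeling clearly exceeds background and scrambled-labeled cells are as quiet as those in untreated mice.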